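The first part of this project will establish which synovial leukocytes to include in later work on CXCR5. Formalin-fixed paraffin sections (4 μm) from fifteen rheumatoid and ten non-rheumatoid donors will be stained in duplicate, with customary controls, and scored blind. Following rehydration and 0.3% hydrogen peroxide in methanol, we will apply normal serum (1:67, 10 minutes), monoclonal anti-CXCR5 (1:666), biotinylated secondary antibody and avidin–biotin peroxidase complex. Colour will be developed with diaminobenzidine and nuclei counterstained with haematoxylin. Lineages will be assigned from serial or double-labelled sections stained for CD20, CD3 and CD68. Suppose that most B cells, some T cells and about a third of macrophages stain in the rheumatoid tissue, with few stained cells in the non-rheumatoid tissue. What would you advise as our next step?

The macrophage staining is the detail that draws attention. CXCR5 is expected on B cells and a subset of T cells, whereas macrophages can turn brown through endogenous peroxidase, nonspecific antibody binding or haemosiderin, which is common in rheumatoid synovium.

For these to explain the result, however, similar colour would have to appear without the specific antibody. The customary negative controls would reveal that, including any signal from endogenous biotin. Peroxide in methanol suppresses peroxidase, normal serum reduces nonspecific binding, and Fc receptors retain little activity after formalin fixation and paraffin embedding. Staining of most B cells but only some T cells also provides an internal check that the antibody is working selectively. Provided the negative controls are clean, background is an unlikely explanation for a third of the macrophages.

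I would advise proceeding with all three lineages. Treat B cells as the principal CXCR5-positive population, and include the positive T-cell and macrophage subsets, characterizing them next by phenotype and by position relative to the lymphoid aggregates.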